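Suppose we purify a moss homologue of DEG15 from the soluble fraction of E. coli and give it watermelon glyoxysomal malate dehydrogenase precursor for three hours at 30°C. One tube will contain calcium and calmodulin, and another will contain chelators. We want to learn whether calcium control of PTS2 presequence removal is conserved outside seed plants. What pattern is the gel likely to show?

You are looking for a switch between two states of an enzyme through a single reporter. That works only if the states treat the reporter differently. If it is so readily attacked that either will do, the signal stays on, even when the interesting state never forms.

In watermelon, the states are a calcium-favoured dimer that processes PTS2 signals and a monomer that is a general protease. Your reporter has an exceptionally susceptible junction, which even an unrelated protease cuts correctly, and bacterial DEG15 can process it with or without calcium. I can't be sure about moss, but if the protein is active, I suspect you'll see mature bands in both lanes. It would be tempting to announce calcium-independent processing when you might have seen no specific processing at all.

A mature malate dehydrogenase band made in vitro doesn't establish the native reaction. Put thiolase and glyoxysomal citrate synthase precursors through the same comparison, using 2 mM calcium plus calmodulin versus 2.5 mM EDTA/EGTA, and add an overnight sample. Check for general proteolysis with 0.13% β-casein at 0, 4 and 24 hours. Your bacterial protein may process neither precursor, whatever you add. Interpret the calcium comparison only once both give discrete mature products that buffer and inactive enzyme do not.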